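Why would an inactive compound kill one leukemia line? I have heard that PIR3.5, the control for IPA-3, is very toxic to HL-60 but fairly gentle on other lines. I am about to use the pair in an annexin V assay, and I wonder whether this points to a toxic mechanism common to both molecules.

Most people would first blame shared chemistry and subtract the analog's killing, but the two molecules need not share side effects. The cause is unknown. The compound itself is a likely reason, although lot, cell stock or culture conditions could contribute.

The gap is large: 20 μM for 48 hours kills about 90% of HL-60 cells with PIR3.5 and about 30% with IPA-3. Test both alongside DMSO in your own culture. If PIR3.5 kills substantially, check another lot, withhold any off-target verdict on IPA-3, and turn to an unrelated PAK inhibitor and genetic depletion.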